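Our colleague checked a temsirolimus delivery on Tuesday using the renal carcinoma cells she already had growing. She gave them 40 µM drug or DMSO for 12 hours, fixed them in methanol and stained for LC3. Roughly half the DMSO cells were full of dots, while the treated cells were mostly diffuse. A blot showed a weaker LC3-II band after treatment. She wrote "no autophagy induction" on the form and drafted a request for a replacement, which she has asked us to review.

Hold the replacement request and rerun the delivery beside a trusted lot, with and without chloroquine. So many punctate control cells suggest high basal flux. Autophagy destroys LC3-II as well as making it, and in such cells an active inhibitor can accelerate removal enough to deplete the marker within hours. Her result may be exactly what good drug does.

Keep the dose, time, medium and subconfluent density fixed, and let the trusted lot show which way LC3 should move. Three or more independent reference runs should supply the acceptable treated-to-vehicle ratios. If the reference lowers LC3, accept the delivery when puncta and LC3-II both drop into that range, 40 µM chloroquine prevents the drop, and phospho-S6 disappears in the wells without chloroquine. Check viability too, because cell loss or reduced autophagosome formation could also explain her images.

Discard any run in which the reference fails or chloroquine alone causes no accumulation. Evidence for this clearance response comes from one line at a high dose, so her own reference must settle the direction.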